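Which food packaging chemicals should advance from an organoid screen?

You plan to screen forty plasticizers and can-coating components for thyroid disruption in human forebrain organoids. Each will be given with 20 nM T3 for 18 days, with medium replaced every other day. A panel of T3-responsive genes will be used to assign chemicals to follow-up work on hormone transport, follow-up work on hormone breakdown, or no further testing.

The usual scheme sends chemicals that lower expression to transport studies and those that raise it to breakdown studies, but this misfiles even the MCT8 inhibitor silychristin. Over such an exposure it increases target transcripts, as does the deiodinase inhibitor iopanoic acid. Treated wells may retain T3 while controls run short, or other transporters may keep admitting hormone.

Add reference wells with 100 µM silychristin or 30 µM iopanoic acid, starting 24 hours before T3. Include T3-only and organoid-free wells. Collect medium 48 hours after the final complete change and measure how much T3 has disappeared. Flag chemicals that reduce this loss within a cell line, excluding any that compromise viability.

For flagged chemicals and both references, culture six to ten organoids in 4 mL and quantify 3,3′-T2 and 3′-T1 by LC-MS/MS. Expect T2/(T2 + T1) near 0.4 with T3 alone or silychristin, and above 0.9 with iopanoic acid. For a packaging chemical, resemblance to either reference only suggests a mechanism. Send hits with an unchanged ratio to transport assays first, and those with a high ratio to deiodinase assays.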